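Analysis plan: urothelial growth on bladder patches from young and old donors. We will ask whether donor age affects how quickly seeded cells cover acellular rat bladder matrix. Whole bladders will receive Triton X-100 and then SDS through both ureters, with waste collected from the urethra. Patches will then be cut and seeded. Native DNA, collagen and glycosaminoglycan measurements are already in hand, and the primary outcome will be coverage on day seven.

Before preparing scaffolds, we will amend the procedure by cutting off each bladder's apex, widening the outlet whenever fluid pools. Urethral outflow lets the organ fill, which can leave two to three times more DNA, thin the wall and strip much of its collagen and glycosaminoglycan. Coverage could then reflect processing damage and obscure any effect of age.

Because support for this change is limited, we will check both age groups against matched native tissue for DNA, matrix content and thickness. Only after those checks and cytotoxicity testing will we compare coverage, treating each donor as one replicate.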